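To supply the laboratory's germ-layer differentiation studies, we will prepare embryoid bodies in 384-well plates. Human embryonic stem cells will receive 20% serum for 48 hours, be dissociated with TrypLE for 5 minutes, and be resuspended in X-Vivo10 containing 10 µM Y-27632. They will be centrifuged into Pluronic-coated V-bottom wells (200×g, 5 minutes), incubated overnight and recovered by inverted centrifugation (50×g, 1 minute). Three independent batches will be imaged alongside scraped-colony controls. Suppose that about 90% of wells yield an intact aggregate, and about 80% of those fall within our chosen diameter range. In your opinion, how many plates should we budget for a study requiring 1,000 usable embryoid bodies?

Forced aggregation collects a defined number of cells at the bottom of each V-shaped well. Pluronic prevents attachment, Y-27632 helps the dissociated cells survive, and the pellet compacts overnight into a single aggregate. Each well therefore supplies at most one embryoid body, and the budget follows from the two success rates.

Taking the 90% as intact aggregates after recovery, the usable fraction is 0.90 × 0.80 = 0.72, or about 276 per plate. Obtaining 1,000 requires about 1,390 wells, which is 3.6 plates.

I would budget four full plates. These should give about 1,100 usable embryoid bodies and will meet the target provided that the overall yield stays above roughly 65%. Chance variation among wells amounts to a standard deviation of only about 18 aggregates, comfortably within that margin. If the study draws equally on three independent batches, seed 512 wells per batch. That uses the same amount of material, although it means two physical plates per batch if they are made on separate days.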